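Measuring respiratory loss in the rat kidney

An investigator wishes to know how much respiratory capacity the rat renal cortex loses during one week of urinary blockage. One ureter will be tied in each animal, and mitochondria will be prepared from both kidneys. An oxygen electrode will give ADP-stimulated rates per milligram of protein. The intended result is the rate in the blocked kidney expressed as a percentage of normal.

The value taken as normal should come from sham-operated rats. In male BALB/c mice obstructed for 14 days, cortical mitochondria isolated from the unblocked kidney lose about half their ADP-stimulated respiration on succinate. Whether rats respond this way at one week is not established, so the experiment must check. Any loss common to both kidneys would cancel in a comparison between them, and equal rates could mean that both were impaired.

Harvest shams at one week, preferably from the corresponding side. Assay sham, unblocked and blocked preparations on succinate plus rotenone as well as pyruvate plus malate, since the latter misses the contralateral defect in mice. Compare the three groups separately for each substrate and for any further endpoint.

The unblocked kidney can replace the sham only where the confidence interval for their difference excludes a meaningful change in that measurement at one week. A nonsignificant test alone does not show this. For the present study, report 100 × mean blocked rate ÷ mean sham rate, with the corresponding percentage for the unblocked kidney beside it.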